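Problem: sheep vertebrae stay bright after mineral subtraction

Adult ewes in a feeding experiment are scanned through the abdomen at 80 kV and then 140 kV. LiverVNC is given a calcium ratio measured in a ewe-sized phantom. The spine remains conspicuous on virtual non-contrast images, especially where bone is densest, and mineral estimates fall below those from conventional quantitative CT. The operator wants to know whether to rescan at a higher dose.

Likely cause: The iodine beam-hardening correction is still enabled. It treats your ewe-sized ratio as a head-sized iodine value and adjusts it again. The recovered fraction is approximately (R_true − 1)/(R_effective − 1), where R_effective is the ratio after adjustment. An inflated ratio therefore leaves bone behind and loses around a fifth of the mineral. Extra dose only reduces noise.

Remedy: Untick the correction and reprocess. Keep your ratio if it is the slope of 80 kV against 140 kV HU across several concentrations at the animals' size. Match the basis materials to the background, then rebuild the curve relating enhancement to concentration.

Verification: Every subtracted standard should read like a calcium-free one, which need not be zero. An upward drift with concentration means the ratio is still too high.

Before changing animal size or protocol: Measure the slope at a second diameter, as this behavior is established on little equipment. Greater girth can raise the sequential ratio but lower the split-filter ratio. With split filtering, the same mistake can turn bone fully black or fully white.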